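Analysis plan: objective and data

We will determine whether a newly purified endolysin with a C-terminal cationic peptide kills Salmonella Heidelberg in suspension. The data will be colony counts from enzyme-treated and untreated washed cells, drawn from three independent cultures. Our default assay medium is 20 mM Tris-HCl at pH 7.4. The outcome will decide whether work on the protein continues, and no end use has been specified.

A quick verdict of "inactive" from the default medium could mistake an unsuitable buffer for a useless protein. ENDO-1252/KL9P does not kill one *S.* Enteritidis strain there, but does in HEPES at pH 7.4 or Tris at pH 8.0.

We will therefore compare 20 mM Tris-HCl and 20 mM HEPES at both pH values. Suspensions of about 10⁶ CFU/mL will receive either 20 µM enzyme or an equal volume of storage buffer, with low salt carryover. Counts will follow at 0, 3, 6 and 12 hours at 37°C. The endpoint is log10(matched control/treated), calculated separately for each condition and time. Conditions in which controls also die will be excluded.

This design is not guaranteed to uncover activity. The buffer effect is established only for that one fusion and strain, and even that fusion fails against several other serovars. Ours may simply be inactive.

Killing that repeats across cultures in any valid condition will advance the protein to formulation testing. Otherwise we will discontinue it and report every condition examined.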